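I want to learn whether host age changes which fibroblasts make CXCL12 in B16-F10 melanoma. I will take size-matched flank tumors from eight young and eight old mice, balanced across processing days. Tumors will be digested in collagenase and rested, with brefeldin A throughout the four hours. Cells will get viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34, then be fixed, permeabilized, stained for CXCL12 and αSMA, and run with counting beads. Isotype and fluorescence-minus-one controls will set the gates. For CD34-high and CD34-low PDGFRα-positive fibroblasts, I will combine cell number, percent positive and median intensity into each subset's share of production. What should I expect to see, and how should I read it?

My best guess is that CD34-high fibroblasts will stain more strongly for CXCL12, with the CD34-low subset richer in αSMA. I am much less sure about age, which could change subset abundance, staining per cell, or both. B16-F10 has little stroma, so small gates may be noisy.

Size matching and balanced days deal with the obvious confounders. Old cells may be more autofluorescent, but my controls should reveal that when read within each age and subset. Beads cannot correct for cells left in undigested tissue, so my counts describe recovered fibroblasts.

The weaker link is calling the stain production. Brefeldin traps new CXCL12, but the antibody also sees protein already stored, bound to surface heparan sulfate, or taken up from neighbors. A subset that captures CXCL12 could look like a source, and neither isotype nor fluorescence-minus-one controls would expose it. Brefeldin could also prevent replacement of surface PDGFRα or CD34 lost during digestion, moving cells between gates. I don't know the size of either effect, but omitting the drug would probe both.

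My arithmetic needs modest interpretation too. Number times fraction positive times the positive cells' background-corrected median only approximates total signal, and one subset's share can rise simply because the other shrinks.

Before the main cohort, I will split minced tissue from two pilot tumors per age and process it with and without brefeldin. This can show whether the gates hold, but could the pilot look reassuring while one subset was mostly collecting CXCL12? It could, since a little new protein can accumulate on top of a large captured pool, and my formula would count both. Strong staining in CD34-low cells would then earn them a share of production that belongs elsewhere. I need to see where each subset's signal sits.

For the cohort, I will stain paired aliquots with the same CXCL12 antibody, one on cold, intact cells and one after permeabilization. Subtracting the background-corrected surface signal from the total gives a rough internal estimate, limited by the effect of fixation on staining. Transcripts from sorted subsets will then help distinguish synthesis from endocytosis. A subset with internal protein and matching transcript counts as a producer, while one with mainly surface protein and little transcript is probably capturing it. I will compare ages mouse by mouse on those measures, and describe total staining only as cell-associated CXCL12.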